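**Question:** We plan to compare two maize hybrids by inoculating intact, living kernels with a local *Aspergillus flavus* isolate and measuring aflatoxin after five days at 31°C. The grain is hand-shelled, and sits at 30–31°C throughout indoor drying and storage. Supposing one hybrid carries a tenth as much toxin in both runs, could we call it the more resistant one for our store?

**Best answer:** You're drawing a general verdict from one customary condition, which can mislead when candidates respond differently to a change in it. Some mutant fly nerves, for instance, fail to compensate for blocked muscle receptors in the usual low-calcium saline, yet manage at physiological calcium.

That error needs a gap between test and use. In maize, hotter storage opens one: resistance seen at 31°C can vanish at 35°C, where the fungus still makes abundant toxin, so grain facing such heat needs a second, hotter screen.

Your grain, however, dries and sits at the assay temperature, so there is no gap. With three replicates per run, and resistant and susceptible checks that separate, you can call that hybrid's intact kernels the more resistant for your store. Run it at 31°C as planned.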